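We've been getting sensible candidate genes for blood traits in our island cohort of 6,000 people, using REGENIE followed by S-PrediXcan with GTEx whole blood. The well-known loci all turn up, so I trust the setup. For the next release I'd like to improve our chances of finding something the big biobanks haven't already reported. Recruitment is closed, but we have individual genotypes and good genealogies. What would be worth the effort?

Your best chance lies in variants that are rare elsewhere but have drifted upward on the island, including recessive ones. Recovering known loci validates the setup for common additive effects, but GTEx models will mostly miss island-specific alleles.

I'd first make those alleles visible. Unless you already have sequence, use the genealogies to choose roughly 300 to 500 people covering the founder lineages, sequence them at 15 to 30×, and impute everyone with that panel alongside a large public one. If that is unaffordable, test long shared haplotypes from your existing genotypes and sequence a few carriers of the best hits.

Meanwhile, rerun REGENIE step 2 with --test recessive, reusing step 1. This is nearly free, and you may have more homozygotes for some alleles than the biobanks do. Require about five to ten homozygotes, inspect their genotype calls, and check that one sibship isn't driving the result. Review Hardy-Weinberg exclusions too, since inbreeding can make good variants fail.

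Next, run gene-based tests of loss-of-function and damaging missense variants, conditioning on known blood-trait signals to establish novelty. Splicing and blood-cell-specific QTLs can help interpret the hits, but swapping expression panels is a lower priority.

Prioritize alleles strongly enriched over gnomAD frequencies. Where outside replication is impossible, look for consistent effects across separate pedigree branches and for other damaging variants in the same gene in biobank results.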